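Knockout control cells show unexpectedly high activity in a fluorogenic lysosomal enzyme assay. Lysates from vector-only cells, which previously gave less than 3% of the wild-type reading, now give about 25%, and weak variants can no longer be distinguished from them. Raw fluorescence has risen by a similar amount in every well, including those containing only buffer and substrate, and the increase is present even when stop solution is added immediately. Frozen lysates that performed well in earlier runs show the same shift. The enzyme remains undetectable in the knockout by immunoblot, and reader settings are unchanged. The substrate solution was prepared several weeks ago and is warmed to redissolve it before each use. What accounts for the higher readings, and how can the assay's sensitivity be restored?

The substrate has almost certainly hydrolyzed during storage and repeated warming, releasing free fluorophore. An equal rise in every well, even without lysate or incubation, means the fluorescence is there before the reaction begins.

1. Confirm this by comparing old and freshly made substrate in stop solution, alongside buffer and stop solution alone. Only the old substrate should read high. If the wells without substrate are bright, replace those solutions and check the plate.
2. Discard the old solution and freeze the new one in single-use aliquots at -20 °C, protected from light. Warm each only once, as briefly as possible. If fresh substrate also reads high, replace the powder and store it desiccated.
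3. Subtract a substrate blank on every plate before calculating percentages. This may rescue recent results for active variants, but it cannot remove the added noise, so repeat the weak ones.
4. Test your frozen lysates first, expecting vector to return below 3% of wild type. Track the blank against a free fluorophore standard in later runs to catch deterioration early.

If weak variants remain close to background with fresh substrate, increase the lysate or extend the incubation two- to fourfold, treating vector identically. Check that the signal stays linear, and dilute wild type as needed to keep substrate consumption below about 10%.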